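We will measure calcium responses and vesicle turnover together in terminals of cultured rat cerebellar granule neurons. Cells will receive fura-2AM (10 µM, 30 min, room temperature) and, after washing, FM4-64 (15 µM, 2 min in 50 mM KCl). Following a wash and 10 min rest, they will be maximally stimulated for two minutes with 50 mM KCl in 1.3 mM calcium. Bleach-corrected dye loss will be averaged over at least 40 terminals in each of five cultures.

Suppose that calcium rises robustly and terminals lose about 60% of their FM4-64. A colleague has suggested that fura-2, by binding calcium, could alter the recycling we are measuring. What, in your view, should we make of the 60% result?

FM destaining relies on dye being trapped in recycling vesicles and escaping when they fuse again. Cultured granule neurons suit the method well: their terminals recycle vesicles on depolarisation, and a monolayer washes freely. The added assumption here is that the calcium indicator leaves the trigger for release largely intact.

Fura-2 is a fast, high-affinity buffer, and AM loading can concentrate it to roughly tens or hundreds of micromolar inside cells. That can reduce release after single action potentials or brief trains, where a small calcium entry is partly captured before it acts. To change this result, however, it would have to hold calcium below effective levels through much of a two-minute depolarisation. Sustained influx in 50 mM KCl should greatly exceed its binding capacity, and with a dissociation constant near 0.2 µM it becomes largely occupied early on. The robust calcium rise is consistent with this. Two minutes also gives vesicles many opportunities to fuse, so a modest reduction in initial rate would have little effect on the final loss. The same reasoning applies to the KCl loading step, and expressing loss as a fraction of loaded dye further limits the effect of small differences in uptake.

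Optical crosstalk could mimic destaining if the calcium-dependent fura-2 signal entered the FM channel. Fura-2 needs ultraviolet excitation and emits near 510 nm, whereas FM4-64 is read with visible excitation and far-red emission. With ordinary filters, leakage should be far too small to explain a 60% fall, and bleaching is already corrected.

The 60% should therefore be accepted as a sound measure of stimulated release from the labelled vesicle pool, probably close to what would be seen without fura-2. The remainder plausibly reflects background staining and labelled membrane that was not released. A comparison without fura-2 would become important for claims about initial kinetics or weak stimulation, but this endpoint does not depend on it.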